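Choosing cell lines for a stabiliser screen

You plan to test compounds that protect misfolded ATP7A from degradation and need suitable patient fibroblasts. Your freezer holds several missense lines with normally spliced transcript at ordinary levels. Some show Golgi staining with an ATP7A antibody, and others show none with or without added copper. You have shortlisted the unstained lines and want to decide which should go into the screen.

Likely problem: The shortlist may include lines with no shortage of ATP7A. Immunofluorescence detects the endogenous protein well only when it is concentrated, so a variant that fails to collect in the trans-Golgi network can look absent. Suspect this first when RNA is normal. Screening such a line could waste the compounds on a degradation defect that does not exist.

Check: Before choosing, run a Western blot of every shortlisted line beside healthy and ATP7A-deleted fibroblasts, with equal loading.

If the band is normal: Remove the line from the stabiliser screen. It is better suited to work on trafficking and Golgi retrieval.

If the band is weak or missing: Since RNA is normal, instability is plausible. Grow parallel cultures at 30 °C and 37 °C and compare them on one blot. Prioritise lines that gain protein in the cooler culture, because this supports a folding defect.

Planning note: Your shortlist may shrink considerably. Evidence on how often each outcome occurs is thin, so test every line. Confirm screening hits by blot as well, since stabilised protein could remain dispersed and invisible.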